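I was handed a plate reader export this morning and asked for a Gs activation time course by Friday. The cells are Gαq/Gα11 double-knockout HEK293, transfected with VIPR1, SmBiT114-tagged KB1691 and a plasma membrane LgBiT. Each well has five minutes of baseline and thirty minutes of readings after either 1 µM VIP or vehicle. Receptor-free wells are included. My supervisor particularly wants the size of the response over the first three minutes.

Most people would normalize to baseline, subtract vehicle and read the result as Gs activation. Is there any reason I shouldn't?

That reading goes wrong when the receptor also activates Gq/11, because KB1691 then picks up a Gq/11-dependent signal. VIPR1 does this at the surface of ordinary HEK293 cells, mainly in the early period I have been asked about. In those cells I would need 1 µM YM-254890 for 30 minutes beforehand and throughout the read. But these cells lack both Gαq and Gα11. The source of the extra signal is gone, so an inhibitor run would add nothing, and the usual analysis stands.

I will divide each well's luminescence, L, by its mean baseline, L₀, and calculate mean(L/L₀, VIP) − mean(L/L₀, vehicle) at every time point. I will check the receptor-free wells as always, to see that the response depends on the transfected receptor. Then I will plot the full curve, integrate the first three minutes and report that as the early Gs response.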